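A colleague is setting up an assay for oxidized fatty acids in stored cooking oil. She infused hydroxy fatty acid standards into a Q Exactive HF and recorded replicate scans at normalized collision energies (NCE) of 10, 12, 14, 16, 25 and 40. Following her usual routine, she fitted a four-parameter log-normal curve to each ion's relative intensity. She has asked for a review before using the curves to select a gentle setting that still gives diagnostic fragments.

These six settings may amount to only three distinct energies. Lipid mediators on the Q Exactive HF often give essentially one spectrum at every setting below about NCE 18, and that whole region counts once. A four-parameter model needs more than four distinct energies, so even a curve passing through all her points could be badly wrong between them.

She should acquire replicates at 10, 18 and 20 in one session, because the boundary rests on limited evidence and may differ for her compounds. If 10 and 18 are indistinguishable and 20 has moved, she should complete the series with 22, 24, 27, 32 and 40. This fills the gap where early fragmentation changes and her present design has almost nothing. If 20 has not moved, the closely spaced settings belong higher. If 10 and 18 differ, her low settings are worth keeping.

She should then refit without the points below the edge and choose the energy above it that maximizes the product of the diagnostic fragments' curves.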